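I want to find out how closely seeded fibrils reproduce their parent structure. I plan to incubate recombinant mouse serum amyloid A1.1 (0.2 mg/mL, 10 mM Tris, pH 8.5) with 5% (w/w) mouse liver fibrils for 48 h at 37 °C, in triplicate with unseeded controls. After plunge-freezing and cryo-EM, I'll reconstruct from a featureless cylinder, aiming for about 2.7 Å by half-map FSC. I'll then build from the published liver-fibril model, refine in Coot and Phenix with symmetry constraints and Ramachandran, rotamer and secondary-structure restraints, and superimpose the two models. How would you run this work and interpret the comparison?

The comparison depends on how large a real structural change would be relative to the uncertainty in your models. At about 2.7 Å, you should resolve the backbone path, the roughly 4.8 Å layer spacing and most larger side chains. Different restraints, sharpening and manual choices can shift coordinates by a few tenths of an ångström, or alter an ambiguous rotamer or peptide orientation. A different fold or protofilament interface would move residues by several ångströms, which refinement could hardly create or conceal while still fitting the density. Starting from the liver model favours agreement, but your featureless reference keeps the map independent of it.

You might also wonder whether you will simply image the seeds. They are only about 5% of the protein, so they could dominate only if little growth occurred. With even half the recombinant protein converted, roughly nine tenths of the fibril mass would be new. A pellet and supernatant gel at the start and at 48 hours would establish this.

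I would run the work as planned. Compare widths and crossover distances across seeded, unseeded and liver samples, and report the share of each morphology so that it is clear how much of the sample your reconstruction represents. Refine twist and rise from your own data, check pixel size and handedness, and superimpose both single chains and the protofilament assembly over their shared ordered residues. The same backbone path, side-chain register and interface, with a backbone RMSD of roughly 1 Å or less, would show that seeding reproduces the parent structure in that population, provided the unseeded fibrils differ. Treat smaller deviations as within modelling uncertainty. If you want to claim a particular local difference, refine both models identically against their own maps and require it to be visible in the density, including both of your half-maps.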